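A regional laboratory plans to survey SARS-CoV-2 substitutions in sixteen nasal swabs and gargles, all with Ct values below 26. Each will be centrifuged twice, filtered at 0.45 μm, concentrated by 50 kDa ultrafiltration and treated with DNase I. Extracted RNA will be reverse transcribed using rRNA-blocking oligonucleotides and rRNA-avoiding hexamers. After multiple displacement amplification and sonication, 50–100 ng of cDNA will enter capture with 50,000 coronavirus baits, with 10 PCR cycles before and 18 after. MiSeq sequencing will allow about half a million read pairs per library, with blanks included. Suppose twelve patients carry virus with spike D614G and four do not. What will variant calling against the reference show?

The first thing I would weigh is whether human and bacterial material could crowd out the viral reads. Centrifugation and filtration remove most cells, ultrafiltration retains virions, DNase removes exposed DNA, and your priming suppresses rRNA. Capture then enriches targets that are already plentiful at Ct values below 26. As a rough estimate, half a million pairs of 150-base reads would give 500-fold mean coverage of the 30 kb genome even if only 10% were viral. The viral fraction would have to fall below about 1% before consensus calling suffered widely, which is unlikely here.

Multiple displacement amplification and 28 PCR cycles will also produce uneven depth, duplicates and some chimeras. These could distort minor variant frequencies or leave local gaps in the weakest specimens. Reversing a consensus call, however, would require an error to overtake the true base, which is improbable with many starting genomes.

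You should therefore recover near-complete genomes and see the expected split. Against Wuhan-Hu-1, the twelve D614G samples will show A23403G in nearly all reads covering that position, while the other four will retain the reference A. The twelve will probably also carry the linked changes C241T, C3037T and C14408T, and both groups will have other substitutions according to lineage. Blanks should contain no more than stray viral reads. If an individual library has too little depth at position 23403, report that site as undetermined rather than as reference.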